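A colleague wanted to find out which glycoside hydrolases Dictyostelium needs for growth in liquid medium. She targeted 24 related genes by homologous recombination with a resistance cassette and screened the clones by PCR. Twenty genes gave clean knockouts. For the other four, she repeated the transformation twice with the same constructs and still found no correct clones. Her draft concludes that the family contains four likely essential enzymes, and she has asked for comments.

The telling detail is that twenty members of this family can be lost individually. Essential genes are evidently uncommon here, perhaps because the enzymes overlap in function, so even a modest technical failure rate could account for most of the missing mutants. The repeats offer little reassurance, since they reused the same constructs at the same loci. I would revise the work as follows.

First, estimate f, the fraction of known dispensable genes that this protocol fails to disrupt, and multiply it by 24. If f were 0.15, three or four failures would be expected with no essential genes at all. That value is only an illustration, and an estimate from a few controls will be loose.

Second, calculate the chance that a failed gene is essential as p / [p + (1 − p)f], where p is the plausible essential fraction and essential genes are assumed always to fail. At p = 0.05, the same f gives about one in four.

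Third, relabel all four "Undetermined (no knockout recovered)". This is the correction that matters most.

Fourth, search the literature and stock collections for verified nulls. List predictions and knockdown phenotypes separately, because either can suggest a requirement that deletion does not bear out.

Fifth, inactivate the remaining genes conditionally, for instance by deleting the native gene in cells carrying a repressible copy. Confirm the deletion by PCR and, where detectable, protein loss after shutoff. Follow growth beside untreated controls for several generations.

Finally, assign "Essential" only where verified inactivation halts proliferation, ideally in independent clones. Verified mutants that keep multiplying are "Dispensable in vitro", with the evidence stated and any slow growth reported separately. Anything untested stays undetermined and outside the essential count.

The draft should also limit its claims to this medium. These enzymes may still matter during development, or when their relatives are missing.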